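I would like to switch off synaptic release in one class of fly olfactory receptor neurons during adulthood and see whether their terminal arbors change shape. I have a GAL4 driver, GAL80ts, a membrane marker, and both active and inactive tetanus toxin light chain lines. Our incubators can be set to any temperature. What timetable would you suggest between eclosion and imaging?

The light chain can itself deform axons, and youth and high expression make this worse. A long stay at 30°C could therefore produce damage that passes for remodeling, even beside normal inactive controls.

Aim for just enough expression to stop release. Keep your flies at 17°C until about eight days after eclosion, warm them to 27.5°C, and dissect roughly four days later. This timetable has narrow support, so look for beading or fragmentation in blinded images and verify the block in projection neurons. If axons suffer, start later or induce more gently.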